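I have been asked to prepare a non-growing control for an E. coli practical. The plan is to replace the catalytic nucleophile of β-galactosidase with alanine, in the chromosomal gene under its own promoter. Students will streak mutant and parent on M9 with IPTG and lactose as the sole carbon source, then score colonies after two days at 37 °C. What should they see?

A single substitution is serving as zero here, with inducer present, and that makes me pause. Suppression can be incomplete, as when fly neurons stay labelled despite a repressor meant to darken them, probably because repressor and activator levels vary.

For a trace of catalysis to produce colonies, however, something must magnify it. That happens in biotin complementation, where cells need only a few hundred product molecules and an induced Ser-to-Ala esterase can supply them, so such mutants are best scored uninduced.

My cells must obtain all their carbon and energy through the damaged enzyme, and IPTG raises it only to its normal induced level. There is neither a tiny demand nor a surplus of enzyme. I expect colonies from the parent and none from the mutant, and will pour the plates as written.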